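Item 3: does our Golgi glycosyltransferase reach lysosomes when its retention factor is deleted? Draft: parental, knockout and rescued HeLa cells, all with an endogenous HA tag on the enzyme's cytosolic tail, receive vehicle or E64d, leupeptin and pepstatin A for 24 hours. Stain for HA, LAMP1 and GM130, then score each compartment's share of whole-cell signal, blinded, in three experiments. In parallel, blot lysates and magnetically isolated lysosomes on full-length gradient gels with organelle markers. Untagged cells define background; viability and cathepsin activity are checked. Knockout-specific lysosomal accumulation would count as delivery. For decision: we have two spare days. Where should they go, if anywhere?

The rescue covers clonal differences, untagged cells cover antibody background, and the inhibitors, with cathepsin activity checked, should preserve material that lysosomes would otherwise destroy. A day of inhibition can swell lysosomes and increase chance overlap with the Golgi, but all three lines get that treatment, and the isolated lysosomes provide a second readout with markers for contamination. I wouldn't spend the days on any of those.

The knockout may differ in another way, however, which is whether the enzyme stays attached to its tag. Many Golgi glycosyltransferases are cut within or near the membrane anchor, releasing the catalytic domain into the lumen. Losing retention could change exposure to the proteases responsible, and your cocktail cannot be relied on to block them. Both the imaging and the blots follow HA on the cytosolic tail, so after cleavage both would lose sight of most of the enzyme.

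That could mislead you in either direction. A tagged stub could reach lysosomes while the catalytic domain is secreted, giving convincing, rescuable colocalization. Alternatively, the catalytic domain could reach lysosomes while the tail is destroyed elsewhere, giving an apparent negative. The gradient gels help, because full-length HA signal in lysosomes would demonstrate some intact delivery. But a stub of a few kilodaltons is easily lost, and the released domain is invisible however much of the gel you keep. Cleavage is only a possibility for this enzyme, but the draft cannot follow its main product.

I would use the two days to blot lysates, isolated lysosomes and concentrated conditioned medium from the three lines, with and without inhibitors, using an antibody to the luminal domain. If full-length enzyme accumulates in knockout lysosomes and there is little released product, proceed with HA scoring as drafted. If a shorter, HA-negative form accumulates there, delivery is occurring and should be scored with the luminal antibody. If the domain instead appears in the medium and not in lysosomes, report shedding, and do not count lysosomal HA as delivery of the enzyme.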